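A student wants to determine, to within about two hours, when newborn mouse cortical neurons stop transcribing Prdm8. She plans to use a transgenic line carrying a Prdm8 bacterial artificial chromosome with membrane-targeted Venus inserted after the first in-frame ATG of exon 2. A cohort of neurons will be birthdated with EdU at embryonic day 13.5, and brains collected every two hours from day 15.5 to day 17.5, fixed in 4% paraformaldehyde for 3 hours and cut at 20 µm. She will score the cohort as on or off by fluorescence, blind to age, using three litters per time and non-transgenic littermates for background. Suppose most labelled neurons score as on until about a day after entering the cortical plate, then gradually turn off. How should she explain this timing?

In this line, Prdm8 regulatory sequences drive production of Venus, but fluorescence reflects how much Venus protein has accumulated and survived. After transcription stops, the remaining messenger RNA continues to be translated, and the protein then has to be degraded. Venus without a degradation tag is stable, with a half-life of very roughly a day, and postmitotic neurons cannot dilute it by dividing.

That lag is far longer than the two hours she wants to resolve. A cell that stopped transcribing in the intermediate zone could still be bright a day after entering the cortical plate. The gradual loss is also what an abrupt shutoff would produce, because cells starting with different amounts of Venus cross the scoring threshold at different times. Frequent sampling, blinding and extra litters measure that fading more precisely, but they cannot remove the unknown delay.

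She should explain the timing as the point at which Venus becomes undetectable. Transgene transcription probably stopped many hours earlier, possibly a day or more, and the data do not show that Prdm8 is transcribed in the cortical plate. The transgene may also differ from the native gene in its timing.

To date the shutoff, she should combine EdU with single-molecule fluorescent in situ hybridisation against endogenous Prdm8 introns, in wild-type embryos and starting earlier, around day 14.5. Nuclear spots of nascent RNA typically disappear within minutes to an hour of transcription stopping, which suits her two-hour series.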